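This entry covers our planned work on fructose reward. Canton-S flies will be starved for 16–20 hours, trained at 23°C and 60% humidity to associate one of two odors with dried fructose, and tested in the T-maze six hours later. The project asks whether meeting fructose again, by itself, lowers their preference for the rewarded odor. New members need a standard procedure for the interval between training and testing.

1. Use 25 ml housing vials containing 3 ml of 1% agar for the extra feeding. In sucrose-trained Canton-S, sucrose alone reduces or abolishes approach when given in these vials, but not in maze tubes. Whether fructose follows suit is not established, but if it does, tubes would hide the effect.
2. Line the vials with dried-fructose paper, or plain paper to control for handling. Exclude odors, because a novel one prevents the loss with sucrose.
3. Include sucrose-trained groups given dried sucrose or plain paper in vials. These show whether the known effect appears on our rig.
4. Expose all groups for five minutes, three hours after training, then return them to sugar-free agar so that exposure times match.
5. Calculate (rewarded-odor choices − other choices) / total. Average two groups with opposite odors rewarded to cancel odor bias, aiming for ten such replicates per condition.
6. If even the sucrose groups show no drop, check starvation, feeding and stray odors, then repeat. Otherwise, judge the fructose groups against their own controls, provided those remember.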